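A hasty reader credits any activity surviving the inhibitor PR-957 to something other than its target, the proteasome subunit β5i. But one β5i-containing subtype needs extra inhibitor, possibly because of a neighbouring subunit, so a dose calibrated on a sensitive subtype underestimates β5i.

Likewise, stripes of a guidance protein can repel one kind of embryonic neuron while another ignores them. With fivefold more protein, the second kind gathers on the stripes. In both cases, the readier responder has set the dose for everyone.

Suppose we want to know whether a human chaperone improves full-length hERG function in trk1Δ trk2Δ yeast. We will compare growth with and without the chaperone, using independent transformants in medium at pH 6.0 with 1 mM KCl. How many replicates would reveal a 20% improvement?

Before counting wells, ask whom that concentration was chosen for. It suits efficient uptake proteins, and below its threshold a weaker performer gives only background. Potassium is our dose, and hERG our reluctant neuron. Both groups could stay flat, and no amount of replication would stop us dismissing a useful chaperone.

hERG can support growth at roughly 5–10 mM KCl while giving none at 1 mM. Reports conflict, so begin with a pilot. Grow hERG and empty vector at 1, 2, 5, 7.5, 10, 15, 20 and 100 mM for five days. Take the best separation just short of where empty vector begins growing, and calculate your replicate number from the variation among transformants at that concentration.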